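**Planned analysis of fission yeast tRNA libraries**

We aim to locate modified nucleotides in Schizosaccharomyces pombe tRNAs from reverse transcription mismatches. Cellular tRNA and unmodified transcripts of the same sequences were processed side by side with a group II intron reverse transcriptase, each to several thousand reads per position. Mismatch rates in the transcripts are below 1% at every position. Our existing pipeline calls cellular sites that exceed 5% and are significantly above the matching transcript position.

We will run the existing pipeline with its single 5% cutoff.

The cutoff would have to vary by base if unmodified positions of some bases commonly crossed it. That happens in archaeal OTTR-seq with BoMoC, where G/C background survives significance testing and calls for a 10% cutoff. Our unmodified transcripts measure background directly for these sequences under our own protocol, and it stays under 1% at G and C as well as at A and U. Doubling the G/C cutoff would sacrifice credible signals.

After removing precursor reads, we will divide non-reference counts by coverage. We will compare each cellular position with its transcript counterpart using a one-sided Fisher's exact test and apply Benjamini–Hochberg correction. Sites with adjusted p < 0.05 and a rate over 5% will be called.

Routine review will cover ambiguous alignments, spillover beside strong signals and recovery of expected sites such as m¹A58. We will not assign chemistry from rates alone, and the report will explain that modifications causing little misincorporation, including pseudouridine, can go undetected.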